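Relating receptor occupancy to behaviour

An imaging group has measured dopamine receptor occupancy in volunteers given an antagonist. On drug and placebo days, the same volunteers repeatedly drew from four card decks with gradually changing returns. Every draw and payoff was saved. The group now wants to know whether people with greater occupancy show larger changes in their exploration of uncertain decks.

First give each deck a decaying choice history: H ← (1 − α)H + αc, where c indicates a draw and H begins each session at zero. Controlling for just one previous draw lets longer perseveration contaminate exploration scores, and hence their correlation with occupancy.

Fit P ∝ exp[β(μ + φU + ρH)] hierarchically, letting the drug change both ρ and logit α as well as β and φ. Here μ is the Kalman-estimated return, and U counts distinct other decks sampled since this one. Relate occupancy to φ's change, carrying its uncertainty forward.

Because evidence on this distortion is sparse, also report results using α = 1 and Kalman uncertainty.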